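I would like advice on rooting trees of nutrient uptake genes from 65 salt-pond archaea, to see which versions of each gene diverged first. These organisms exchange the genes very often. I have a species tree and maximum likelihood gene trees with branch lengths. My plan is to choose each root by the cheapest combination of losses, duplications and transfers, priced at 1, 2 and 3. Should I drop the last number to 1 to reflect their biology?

No, because cheapening transfer loses accuracy. In simulated prokaryotic families, parsimonious reconciliation roots improve when transfer costs more, even if it happens all the time. Whenever you root that way, enter 1/2/5 in place of 1/2/3.

For your genes that is only a partial fix, since heavy transfer keeps pulling the root out toward the tips. Minimal ancestor deviation (MAD) instead uses branch lengths to find the root that strays least from a molecular clock. Its support in real families is indirect, resting on plausibly balanced roots. It is the choice for heavy transfer, or moderate transfer with reconstructed trees, so run your uptake trees through MAD.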